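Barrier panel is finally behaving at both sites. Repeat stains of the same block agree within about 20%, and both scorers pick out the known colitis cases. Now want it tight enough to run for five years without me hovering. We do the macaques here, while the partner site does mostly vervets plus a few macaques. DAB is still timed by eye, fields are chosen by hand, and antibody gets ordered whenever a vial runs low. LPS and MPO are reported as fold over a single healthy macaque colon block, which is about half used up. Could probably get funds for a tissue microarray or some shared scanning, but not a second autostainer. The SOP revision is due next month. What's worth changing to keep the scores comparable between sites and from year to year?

Replace the single reference block first, and spend the money on the microarray. Every result depends on one dwindling sample, and fold over macaque confounds species with site for the vervets. It could also make healthy vervets look diseased, since their colonic LPS and MPO can run above healthy rhesus despite an intact barrier. That may vary by colony, so check your partner's healthy animals.

- Build replicate arrays with healthy, mild and severe colon from both species, using several animals and duplicate 1.5 to 2 mm cores. Include a freshly cut section in every run, and bridge to the old block over five to ten runs while you still can.
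- Report LPS-positive area and MPO cells per square millimetre of lamina propria against each species' healthy range. Use the array for run acceptance.
- Compare barriers across species by claudin-3 continuity and, where available, axillary node LPS, because colonic staining also reflects retained LPS and resident cells.
- Fix the DAB time at your current median, after checking it at both sites.
- Reserve large, shared antibody lots, and test each replacement alongside the old one.
- Sample fields on a grid with a random start, scored blind. Whole-section scanning is better if money remains.
- Standardise fixation and thickness, for example 24 hours and 4 µm.
- Exchange about ten macaque blocks and a few vervet blocks twice yearly to measure site bias, and rescore a fixed image set annually.

To avoid hovering, have one person per site chart the array values, with limits from the first twenty runs. They should investigate beyond two standard deviations, repeat beyond three, and call you only if the repeat fails.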